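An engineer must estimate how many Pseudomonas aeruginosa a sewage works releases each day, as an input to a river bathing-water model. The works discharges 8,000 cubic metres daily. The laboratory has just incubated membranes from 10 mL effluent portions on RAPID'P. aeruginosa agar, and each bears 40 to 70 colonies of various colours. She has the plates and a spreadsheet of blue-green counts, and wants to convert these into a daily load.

Load equals concentration times flow, so counting errors carry straight through. Most true effluent colonies are brown-tinged, and purely blue or green ones are mostly other species, so begin with all blue, green and brown colonies. These include organisms that grow only atop the membrane. Restreaking each directly on the same agar (41.5 °C, 21 ± 3 hours) removes roughly a quarter while sparing nearly all P. aeruginosa. Hence R, the number regrowing in target colours, approximates the true count, and daily load ≈ (R/10 mL) × 8 × 10⁹ mL. Evidence is limited, so check some survivors by MALDI-TOF.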